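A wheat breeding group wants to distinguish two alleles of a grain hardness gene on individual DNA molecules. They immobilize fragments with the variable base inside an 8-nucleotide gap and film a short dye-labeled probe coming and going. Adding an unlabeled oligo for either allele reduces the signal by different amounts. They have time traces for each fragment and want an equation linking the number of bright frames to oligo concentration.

Begin with one gap, which can be empty, probe-bound or occupied by the unlabeled competitor.

1. **Arrivals.** At probe concentration P, events begin with frequency f = k_on × P × E, where E is the fraction of time the gap is empty. Competitor at concentration C lowers E. Stopping here would predict fewer events of unchanged length.

2. **Departures.** Alone, the probe leaves at rate 1/τ₀. However, 100–600 nM complementary oligo can end visits considerably sooner, even where no toehold was designed. Invasion at frayed ends is plausible but unproven, since preventing unresolved rebinding would look similar.

3. **Combined rate.** Suppose this extra exit has rate kC. Independent rates add, giving the trial model 1/τ = 1/τ₀ + kC. Purely for illustration, halving a four-second dwell at 500 nM takes k = 5 × 10⁵ M⁻¹ s⁻¹. Slow toehold-free rates from long duplexes are no substitute for fitting k.

4. **Mixed populations.** Dwells often require two exponentials. Weighting their lifetimes by their populations gives τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

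5. **Bright frames.** A movie of length T and frame time Δt yields N ≈ Tfτ/Δt localizations per molecule. Dividing by the competitor-free value gives N/N₀ = (f/f₀)/(1 + kCτ₀). That denominator is what pure blocking omits.

To apply this, titrate each allele's oligo separately on known wheat fragments, starting from zero. Measure τ, f and N at every concentration, and take k from the slope of 1/τ against C. Brief events can escape detection and depress f, so repeat with shorter exposures. Finish without competitor to check that the sites survived. Work at the concentration that best separates matched from mismatched counts, expecting the match to give fewer.

Laboratories have not consistently seen this shortening, and its clearest support comes from one short gap in crowded, high-magnesium buffer. Inspect your own plot for slope and curvature. If it is flat, set k to zero.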